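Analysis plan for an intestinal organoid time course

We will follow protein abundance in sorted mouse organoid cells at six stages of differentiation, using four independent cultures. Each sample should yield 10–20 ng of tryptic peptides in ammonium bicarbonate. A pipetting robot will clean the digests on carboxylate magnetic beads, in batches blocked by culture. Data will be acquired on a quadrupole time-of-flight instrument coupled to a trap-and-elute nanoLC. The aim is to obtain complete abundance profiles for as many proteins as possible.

Most analysts would first try SDS to limit adsorption. However, the 5% manageable at 250 ng does not scale down, and near 10 ng, 1% leaves only about a quarter of identifications. We will instead supplement digests with polyethylene glycol (PEG) before bead binding, which can outweigh clean-up losses. A 2% stock of equally mixed PEG 200, 400, 600, 3000, 4000 and 8000 will supply 0.01 or 0.1%. Because supporting evidence is narrow, triplicate pilots will include both doses, no additive and unprocessed clean digest. Every stage will receive the lowest dose achieving full benefit.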